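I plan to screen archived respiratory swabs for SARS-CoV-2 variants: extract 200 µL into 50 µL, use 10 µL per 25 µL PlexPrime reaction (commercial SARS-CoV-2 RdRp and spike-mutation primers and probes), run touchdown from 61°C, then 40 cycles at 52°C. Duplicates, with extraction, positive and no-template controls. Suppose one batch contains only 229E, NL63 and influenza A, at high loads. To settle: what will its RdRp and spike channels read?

What distinguishes these swabs from your no-template control is a large amount of other viral and human nucleic acid, so a clean water well cannot by itself establish specificity. The question is whether any of that material could generate signal, particularly since RdRp is relatively conserved among coronaviruses and 52°C is a fairly permissive annealing temperature.

For that to happen, both primers would have to extend on the wrong template, and the product would then have to support detection. In PlexPrime chemistry, that means two partzymes binding side by side on the amplicon to assemble an enzyme that cleaves the reporter. The viruses 229E and NL63 are alphacoronaviruses, substantially diverged from SARS-CoV-2 in RdRp and much more so in spike, and influenza A has no comparable target. High loads can expose a single-base discrimination failure, such as wild-type SARS-CoV-2 leaking into a mutation channel, but are very unlikely to overcome multiple mismatches at several binding sites. The touchdown adds stringency in the early cycles, and stray priming alone would not cleave the reporter.

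Archived swabs also differ from the positive control in possible degradation and inhibitor content, and the extract makes up 40% of your reaction. Those effects could hide a weak true positive, but this batch has none to hide. They would matter here only if they made the extraction control fail, leaving the result invalid.

Expect the RdRp and all spike-mutation channels to stay at baseline, with no Cq in either duplicate, while the positive and extraction controls behave normally and the no-template control stays flat. Report the batch as SARS-CoV-2 not detected, with no variant assigned. An isolated late curve would point to carryover or a baseline artefact before cross-reactivity, and would warrant re-extraction.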